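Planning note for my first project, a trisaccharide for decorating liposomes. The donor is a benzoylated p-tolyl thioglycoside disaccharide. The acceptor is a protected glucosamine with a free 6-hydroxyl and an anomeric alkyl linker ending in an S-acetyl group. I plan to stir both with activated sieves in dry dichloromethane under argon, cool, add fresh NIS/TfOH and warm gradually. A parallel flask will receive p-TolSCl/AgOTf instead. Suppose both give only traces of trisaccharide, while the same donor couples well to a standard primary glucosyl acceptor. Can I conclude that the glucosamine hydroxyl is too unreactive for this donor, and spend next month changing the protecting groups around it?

If the donor couples well to the glucosyl acceptor under the same conditions, I can largely set aside bad donor, wet solvent and dead promoter. Benzoylation makes the donor sluggish and can favour orthoester formation, but the control shows that it can deliver a glycoside to a primary alcohol. That points to something about my acceptor, though not necessarily its hydroxyl.

A free 6-hydroxyl is usually among the easiest positions to glycosylate. Bulky neighbours could slow it, but near-total failure would surprise me. What else have I changed by swapping acceptors? I have introduced a protected nitrogen and a sulfur-bearing linker. If the nitrogen is an acetamide, it could buffer the acid or capture activated donor, although that is less of a concern with phthalimido or azido protection.

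The linker worries me because both promoters work by attacking sulfur. A thioester is considerably less nucleophilic than a thioether, so I can't assume it is destroyed. However, it is competing with a disarmed thioglycoside, and it is present throughout the warming. Iodonium or sulfenyl electrophiles could cleave it to give disulfides and an acetylating species, consuming promoter and acceptor and perhaps capping the very hydroxyl I need. Failure in both flasks would therefore not be independent confirmation, since the two share this liability and my control acceptor lacks it.

I can test that in a day or two by repeating the successful glucosyl coupling with one equivalent of a simple alkyl thioacetate added. I would also examine the failed mixtures by LC-MS for intact acceptor. Suppressed coupling or damaged linker would send me to an imidate donor with catalytic TMSOTf, or to installing sulfur after glycosylation. Unaffected coupling and intact acceptor would make the glucosamine protection a reasonable suspect.

So I can't conclude that the hydroxyl is too unreactive. There is a real risk of spending a month making acceptors that all fail through the same linker, and I'll run those two checks before changing any protecting groups.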